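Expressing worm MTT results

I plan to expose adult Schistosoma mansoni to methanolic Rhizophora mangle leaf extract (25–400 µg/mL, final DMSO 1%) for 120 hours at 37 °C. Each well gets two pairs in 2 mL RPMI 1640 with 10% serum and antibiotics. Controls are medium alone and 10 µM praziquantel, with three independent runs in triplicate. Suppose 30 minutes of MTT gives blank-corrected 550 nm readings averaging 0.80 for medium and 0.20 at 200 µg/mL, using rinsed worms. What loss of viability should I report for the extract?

Your treated worms differ from the medium controls in receiving 1% DMSO as well as extract, so any solvent effect over five days will not cancel in the ratio. However, adult schistosomes generally tolerate this concentration, which is within the usual range for drug screening. If DMSO lowered the control signal by an illustrative 10%, to 0.72, the loss attributable to the extract would be 72% instead of 75%. The solvent would have to halve the signal by itself to bring that figure down to 50%, which is unlikely. Matched DMSO wells are worth including, but I would expect them to change little.

The other relevant difference is that mangrove leaves are rich in tannins and other polyphenols, which can reduce MTT directly, and an ordinary blank would not correct for that. Rinsing removes the dissolved extract, leaving only what clings to or sits inside four worms. Any residue would add colour and make you slightly underestimate the damage. Even if it supplied a quarter of the treated reading, the loss would only move to about 81%. It could not create the fall you describe.

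You should report about a 75% loss of MTT-measured viability at 200 µg/mL after 120 hours, relative to medium alone, calculated as 100 × (1 − 0.20/0.80). State that the treatment contained 1% DMSO, and use the vehicle wells as the denominator if you add them. The figure means that the worms retained a quarter of the control MTT-reducing activity, so describe it as metabolic viability rather than the percentage of worms killed.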